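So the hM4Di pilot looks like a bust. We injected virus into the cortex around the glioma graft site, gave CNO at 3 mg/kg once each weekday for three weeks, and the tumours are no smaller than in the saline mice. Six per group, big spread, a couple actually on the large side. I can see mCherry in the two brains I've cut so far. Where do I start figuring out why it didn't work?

Start by checking whether CNO actually silenced the cortex, since mCherry only shows expression. The pilot is also inconclusive, because six variable tumours per group would reveal only a huge effect. Beyond that, these are my suspects, likeliest first.

- Silencing was too brief. An injection acts for hours, leaving most of the week uncovered. Neurons may also compensate and become overactive between doses, though two large tumours could easily be chance. Try CNO in drinking water at about 5 mg/kg/day, including weekends, made fresh and protected from light.
- The tumours outgrew the transduced area. Cut the remaining brains and map mCherry against the tumour margins. Poor overlap calls for more injection sites or an earlier endpoint.
- Net activity didn't fall. With hSyn you also inhibit interneurons, so CaMKIIα may work better.

The quickest functional test is to record near the graft in three or four mice, before CNO and for several hours afterwards. Repeat after a week of dosing to check that suppression persists and that activity doesn't overshoot as it wears off. Failing that, compare c-Fos about two hours after CNO or saline, using a stimulus that activates that cortex.

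Next time, randomise on baseline tumour imaging, size the groups from this pilot's spread, and include mCherry-only mice given CNO. If sustained, well-placed silencing still does nothing, test whether your line responds to neurons in co-culture before using more animals.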